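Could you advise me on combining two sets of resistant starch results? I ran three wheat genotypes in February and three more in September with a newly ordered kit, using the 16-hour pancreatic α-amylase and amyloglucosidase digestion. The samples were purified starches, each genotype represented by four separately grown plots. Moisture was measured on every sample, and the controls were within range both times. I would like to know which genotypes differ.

Most people would put the results on a dry-weight basis and run an analysis of variance, and that is the right approach here.

A new kit would be a concern if you had digested wholemeal. There, a different pancreatic α-amylase lot can double the reading while the controls barely move, and unequal shifts among flours can alter even their ratios. The suspected cause is something in the flour that hinders certain lots. You assayed purified starch, so that flour matrix has been removed. Purified wheat starch appears to read essentially the same across lots, although the evidence is modest and rerunning a February sample would be an easy check.

Go ahead and average the technical replicates within each plot, leaving four independent values per genotype. Fit genotype as the factor, inspect the residuals, and use Tukey's procedure for pairwise differences with confidence intervals. No lot correction is called for. Give the assay dates, reagent lots and control values in your methods, and describe the findings as properties of the isolated starches, since the corresponding flours may read differently.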